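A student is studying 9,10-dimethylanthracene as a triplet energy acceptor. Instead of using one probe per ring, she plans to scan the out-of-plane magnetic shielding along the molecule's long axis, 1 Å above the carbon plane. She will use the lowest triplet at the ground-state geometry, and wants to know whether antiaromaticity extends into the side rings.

Most people would first scan with UB3LYP, so why might that mislead?

It overstates small acenes' triplet NICS(1)zz, or −σzz, by roughly 10–30 ppm relative to CASSCF, even without spin contamination. Nonaromatic side rings can therefore appear antiaromatic.

What should she run?

She should calculate orbital shieldings using CASSCF with gauge-including atomic orbitals, making all fourteen π electrons and orbitals active.

What if that costs too much?

She should run matching UB3LYP and UHF scans, since UHF usually errs oppositely. At ring centers, agreed labels stand, while modest values straddling zero mean probably nonaromatic.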